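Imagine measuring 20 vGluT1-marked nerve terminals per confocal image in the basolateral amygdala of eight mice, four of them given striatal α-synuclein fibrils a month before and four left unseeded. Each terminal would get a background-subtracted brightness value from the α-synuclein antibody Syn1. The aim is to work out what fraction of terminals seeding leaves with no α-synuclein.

A terminal counts as positive when its brightness exceeds a cutoff. Negative therefore means only that this antibody's signal fell short, and a second antibody need not agree. Indeed, in this model Syn1 leaves about three quarters negative and Syn9027 about a quarter, though both dim by roughly a third. The explanation is still undecided.

So stain adjacent sections with both. Dividing each brightness by that antibody's unseeded mean puts them on one scale, where you can apply several identical cutoffs above background. Report each antibody's intensity and positive fraction, and never equate Syn1-negative with empty.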